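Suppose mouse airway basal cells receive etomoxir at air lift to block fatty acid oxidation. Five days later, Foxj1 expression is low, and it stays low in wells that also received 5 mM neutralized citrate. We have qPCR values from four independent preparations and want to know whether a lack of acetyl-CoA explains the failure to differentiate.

Let mean log expression be V with vehicle and I with etomoxir. Citrate can repair a fraction f of this loss while imposing its own penalty p. If these effects roughly add, the combination gives B = I + f(V − I) − p.

Observed rescue is therefore (B − I)/(V − I) = f − p/(V − I). Finding p requires citrate alone, which gives S = V − p. Setting f = 1 yields the ceiling, (S − I)/(V − I).

Citrate or acetate at 5 mM can halt airway differentiation, perhaps through feedback on oxidation, pushing that ceiling to zero even when acetyl-CoA rises. Measure S before any metabolites, running all four arms with matched pH and sodium. A ceiling near zero makes the rescue uninformative and calls for a lower dose.

To avoid p altogether, leave oxidation intact and inhibit SLC25A1 or ATP citrate lyase, which supply cytosolic acetyl-CoA. Reduced ciliation in healthy cells would fit a shortage. Findings vary between laboratories, so verify depletion yourself and try knockdown or BMS-303141 before trusting a null.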